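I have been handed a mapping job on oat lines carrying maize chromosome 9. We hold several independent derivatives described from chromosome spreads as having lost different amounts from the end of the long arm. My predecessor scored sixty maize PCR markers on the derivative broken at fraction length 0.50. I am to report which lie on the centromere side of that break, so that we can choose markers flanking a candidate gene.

Every positive in this spreadsheet rests on one chromosome whose structure was judged by microscope. If a small distal piece rejoined its broken end, the spreads could look the same, and I would assign markers from near the tip to the inner half. Fresh DNA would only repeat the mistake. One distal control marker would probably miss the piece as well.

What would expose it? Anything truly inside 0.50 must also survive in every derivative broken farther out. So I need the longer arms. A shorter arm would not settle it, because a negative there would just look like a location between the two breaks.

I will first confirm the arm assignments, using the intact addition, plain oat and a single-arm stock if we can obtain one. Then I will run the 0.50 line beside at least two independent longer derivatives, one broken only slightly farther out. The candidate gene gets the entire series.

I will write "proximal" only where the 0.50 line and all the longer ones amplify. I will write "distal" where the 0.50 line is negative and the others fit.

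That leaves markers present at 0.50 but missing from longer arms. A lone case could be a failed reaction, so I will repeat it. A group with the same pattern points to a retained fragment. It gets a separate bin, positioned from the other derivatives.

I should not assume the recorded order is right either. With sixty markers, I can rearrange the lines until their marker sets fit inside one another with the fewest exceptions. That table will be my description of what each line contains.

Before picking flanking markers, I will compare the placements with the maize assembly. The line may well prove to be a simple deletion, but these data cannot yet show that.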